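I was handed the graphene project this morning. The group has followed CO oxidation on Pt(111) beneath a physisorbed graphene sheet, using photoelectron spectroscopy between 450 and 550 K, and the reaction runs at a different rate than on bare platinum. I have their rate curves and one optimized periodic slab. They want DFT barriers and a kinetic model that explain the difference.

Nothing tells me where the sheet sits during reaction, and its lateral position could shift a barrier by over half an electronvolt. Freezing it would hide that and stop it lifting over adsorbates. So I'll compute the pathway twice from the same slab: once with the graphene fully relaxed, and once with every film atom's x and y fixed at their starting values and z free. Both series need reactant entry through the film, which could control the rate. Each gets its own kinetic model. I'll trust what they agree on and report the rest as ranges.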